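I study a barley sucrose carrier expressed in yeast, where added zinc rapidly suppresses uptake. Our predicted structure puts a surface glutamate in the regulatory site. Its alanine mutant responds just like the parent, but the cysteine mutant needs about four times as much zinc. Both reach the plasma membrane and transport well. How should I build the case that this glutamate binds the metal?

Inhibition curves can shift when you mutate a residue that never contacts zinc. Cysteine may offer the metal a new contact, just as lysine may repel it from afar, so your fourfold change cannot establish native coordination.

Start from the alanine, which shows that inhibition survives without this side chain. That makes the contact questionable, although still possible. Revisit the predicted fold, substitute other nearby acidic residues and histidines, and look for a zinc-bound structure of the carrier or a close relative. Other groups' findings are mixed, so see what these tests show before assigning the glutamate.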